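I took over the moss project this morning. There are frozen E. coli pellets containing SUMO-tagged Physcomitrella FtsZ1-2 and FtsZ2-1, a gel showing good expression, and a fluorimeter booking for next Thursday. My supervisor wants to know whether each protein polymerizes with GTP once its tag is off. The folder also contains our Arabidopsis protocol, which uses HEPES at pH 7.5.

That protocol won't transfer, because these two moss proteins clump near neutral pH, and more KCl also brings them out of solution. I'll purify in glycine at pH 9.5, then measure in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, using KOH to keep inhibitory sodium out. On Thursday I'll give 7.5 µM protein 5 mM GTP at 25 °C and watch scattering at 350 nm. The evidence behind this buffer is slim, so I'll spin samples to check solubility and examine grids with and without GTP.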